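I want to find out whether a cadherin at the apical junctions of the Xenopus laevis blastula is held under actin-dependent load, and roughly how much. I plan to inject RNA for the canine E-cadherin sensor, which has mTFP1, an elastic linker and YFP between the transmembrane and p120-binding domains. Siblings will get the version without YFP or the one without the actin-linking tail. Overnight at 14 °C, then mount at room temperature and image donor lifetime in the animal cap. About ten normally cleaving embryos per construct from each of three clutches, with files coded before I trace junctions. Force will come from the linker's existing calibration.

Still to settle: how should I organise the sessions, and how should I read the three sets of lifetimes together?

Load stretches the linker, reducing FRET and lengthening donor lifetime. The tailless construct therefore defines zero load, while the YFP-free construct gives the lifetime without FRET.

Warming from 14 °C could shift both lifetime and contractility, but embryos this small equilibrate within minutes, and interleaving spreads any drift across constructs. Image one clutch per session, rotating through all three constructs at matched stage, time since mounting and settings. Use junctions of comparable expression, average within each embryo, and compare constructs within each clutch.

Calculate FRET efficiency for the full-length and tailless sensors as one minus their lifetime divided by the YFP-free lifetime. Apply the calibration with tailless anchored at zero, and report the three clutch estimates with their spread.

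If full-length matches tailless, there is no detectable load. If tailless is consistently shortest, full-length intermediate and YFP-free longest, the cadherin is loaded through its actin-linking tail, and the efficiency drop from tailless gives the approximate mean force per sensor.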